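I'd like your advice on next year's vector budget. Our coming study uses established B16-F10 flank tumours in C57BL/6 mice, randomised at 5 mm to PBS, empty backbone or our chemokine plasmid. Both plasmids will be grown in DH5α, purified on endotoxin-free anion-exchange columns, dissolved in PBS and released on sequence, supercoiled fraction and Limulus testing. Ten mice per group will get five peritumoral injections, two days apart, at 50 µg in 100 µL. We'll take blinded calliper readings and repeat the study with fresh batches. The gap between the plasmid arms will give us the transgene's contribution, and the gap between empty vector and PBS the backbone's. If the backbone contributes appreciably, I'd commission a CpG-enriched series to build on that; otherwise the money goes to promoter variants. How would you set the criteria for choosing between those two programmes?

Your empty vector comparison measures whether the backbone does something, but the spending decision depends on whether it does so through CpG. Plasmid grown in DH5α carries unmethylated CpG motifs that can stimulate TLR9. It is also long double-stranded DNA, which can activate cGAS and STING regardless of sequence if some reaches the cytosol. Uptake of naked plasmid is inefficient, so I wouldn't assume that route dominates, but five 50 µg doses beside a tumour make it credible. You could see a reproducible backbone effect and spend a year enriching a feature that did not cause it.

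The same expensive mistake could follow if the activity belongs to something purified along with the DNA. Would a passed Limulus test exclude that? It would not, since DH5α also contains lipoproteins and other immune stimulants that the assay does not report. Their presence at an active dose is only a possibility, but neither PBS nor a second batch off the same columns would expose it.

The useful test is to change the purity while keeping the sequence. I would put both plasmids through Triton X-114 phase separation, which draws hydrophobic bacterial material away from DNA, and retain a column-only backbone arm from the same batch at equal dose and supercoiled fraction. A growth delay that vanishes after extraction would point to contamination.

Fix the rule before unblinding. Promoter variants get the money unless extracted backbone still gives a worthwhile benefit in both runs, say 30% less tumour burden than PBS. If it does, commission the CpG series once a methylated control supports CpG dependence.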